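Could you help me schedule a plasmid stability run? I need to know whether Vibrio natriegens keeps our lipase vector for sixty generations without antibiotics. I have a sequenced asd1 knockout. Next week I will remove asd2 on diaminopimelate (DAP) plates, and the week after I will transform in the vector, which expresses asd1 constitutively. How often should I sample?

Swap those two weeks, or you may have no strain to sample. Feeding DAP does not seem to sustain this species once its own synthesis stops, perhaps because too little enters the cell. Transform your single knockout with the lipase vector now, checking that it is compatible with the editing plasmid and carries neither the guide target nor the homology arms. Then remove asd2 under selection for both plasmids. Confirm by flanking PCR and sequencing, cure the editor, withdraw antibiotics, and score vector retention about every ten generations.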